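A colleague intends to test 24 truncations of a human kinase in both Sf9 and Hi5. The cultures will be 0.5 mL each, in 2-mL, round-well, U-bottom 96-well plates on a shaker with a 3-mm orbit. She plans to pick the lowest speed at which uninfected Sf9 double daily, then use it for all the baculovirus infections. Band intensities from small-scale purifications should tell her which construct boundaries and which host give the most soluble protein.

The way the speed is chosen needs to change. Healthy Sf9 can grow well at a setting that fails the cells this screen depends on. Infection makes Sf9 swell, and a cell that is 25% wider at the same density sinks about 1.6 times as fast. Below 1,200 rpm in this format, both infected Sf9 and Hi5 can settle. She would risk irreproducible Sf9 bands and poor Hi5 growth, which she could mistake for bad boundaries or an unsuitable host.

To justify a lower setting, her pilot would have to include a few wells each of Hi5 and infected Sf9, split from common master mixes between that setting and 1,200 rpm for two to three days. She would count the upper liquid immediately on stopping and again after resuspension, with a rise indicating settling. Growth, viability and yield would also have to hold up.

She can skip that pilot, since 1,200 rpm supports growth and 0.5-mL expression in both hosts. I recommend that she use it from seeding through infection to harvest.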